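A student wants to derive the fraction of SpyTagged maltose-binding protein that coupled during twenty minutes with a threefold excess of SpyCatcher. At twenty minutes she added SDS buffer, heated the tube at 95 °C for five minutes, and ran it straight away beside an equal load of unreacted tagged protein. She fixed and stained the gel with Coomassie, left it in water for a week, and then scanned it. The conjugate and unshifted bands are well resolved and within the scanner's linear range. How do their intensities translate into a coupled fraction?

Begin with what a lane records. The SpyCatcher/SpyTag bond is irreversible, so the shifted band contains all the conjugate made up to the moment the partners were separated.

1. Let N be the amount of tagged protein loaded, f the fraction coupled at the sampling time, and g any further fraction coupled between sampling and electrophoresis. The unshifted amount is then N(1 − f − g).

2. In the linear range, intensity is a constant k times the amount. The unshifted band therefore gives U = kN(1 − f − g), and the equally loaded reference gives U0 = kN.

3. Dividing cancels k and N, which leaves 1 − U/U0 = f + g.

4. Decide whether g matters. It can matter when a boiled sample is stored with both unreacted partners in the tube, because coupling can apparently continue, possibly through refolding of SpyCatcher. Since g cannot be negative, such a sample gives only an upper bound on f unless the storage has been validated.

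This student ran her sample directly after heating. The week of waiting came after electrophoresis, when the partners were fixed in different parts of the gel and could not meet. Thus g is negligible, and the ordinary formula applies: f = 1 − U/U0.

5. For a cross-check, use the conjugate intensity C. Coomassie signal is roughly proportional to protein mass, so C/Mc and U/Mu are proportional to molar amounts, where Mc and Mu are the molecular masses of the conjugate and the tagged protein. Each conjugate contains one tagged protein, so f is approximately (C/Mc)/(C/Mc + U/Mu).

She should subtract the background from each band, calculate f, and report it as the coupling at twenty minutes. She needs no storage control or repeat reaction on account of the late scan.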